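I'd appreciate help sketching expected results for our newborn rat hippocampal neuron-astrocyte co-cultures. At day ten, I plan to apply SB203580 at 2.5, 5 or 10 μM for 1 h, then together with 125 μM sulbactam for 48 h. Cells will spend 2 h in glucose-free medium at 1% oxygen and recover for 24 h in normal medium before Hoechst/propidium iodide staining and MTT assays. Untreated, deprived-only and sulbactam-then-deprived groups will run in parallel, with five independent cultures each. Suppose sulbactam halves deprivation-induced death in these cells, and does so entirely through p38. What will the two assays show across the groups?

MTT was developed on fairly uniform cell populations, where each living cell reduces a similar amount of dye and signal loss tracks cell loss. A co-culture only partly meets that condition. Astrocytes reduce MTT well and tolerate two hours of deprivation much better than neurons, so they supply a fairly steady background. If neurons provided half the signal and 60% died, total MTT would fall by roughly 30%, and halving death would recover about 15 points. This compresses the differences without changing their order, and would hide protection only if astrocytes overwhelmingly dominated the well. Hoechst likewise counts both cell types, so neither readout is specifically neuronal.

SB203580 might also protect in its own right, because p38 contributes to injury signalling. To mask the reversal, it would have to remain active during deprivation or recovery. It is a reversible inhibitor applied during pretreatment, and the exchange into glucose-free medium should remove most of it, so its main effect should be to prevent sulbactam from inducing tolerance.

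The two assays should therefore give roughly mirror-image patterns. Untreated cultures will have few propidium iodide-positive nuclei and the highest MTT signal, while deprived-only cultures will show high death and reduced MTT. Sulbactam will halve the excess death and recover about half the lost signal. As a rough illustration, untreated, deprived and sulbactam groups might show 5%, 35% and 20% positive nuclei, with MTT values of 100%, 70% and 85%. Increasing SB203580 should move both readouts back towards deprived-only values, with 10 μM at or near complete reversal. The three doses may not separate clearly, since 2.5 μM can already inhibit much of the cellular p38 activity. The more astrocyte-rich the cultures are, the narrower the absolute gaps will be, especially for MTT.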